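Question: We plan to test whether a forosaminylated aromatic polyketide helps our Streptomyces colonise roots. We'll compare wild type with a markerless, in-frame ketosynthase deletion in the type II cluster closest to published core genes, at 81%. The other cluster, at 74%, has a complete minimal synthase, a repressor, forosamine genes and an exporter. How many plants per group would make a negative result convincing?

Best answer: People will ask about polar effects, but your in-frame deletion largely takes care of those.

Any power calculation assumes that the mutant lacks the compound, and that assumption rests on a modest lead in genes shared by many pathways. Such a lead probably signals closer ancestry, which needn't mean the same product. The real source can be behind on every core gene. Labs report mixed experience with this, so check your own strain.

Your 74% cluster has both the characteristic sugar genes and its own synthase. If it is the producer, both groups of plants will receive bacteria that make the compound. More replicates would only make you more confident in an unfounded "no effect".

Work from the hypothesis that the 74% cluster makes the whole molecule, without assuming that the closer match contributes the backbone. Confirm its sugar genes by tblastn with SpnO, N, Q, R and S, and compare both clusters' expression under producing and nonproducing conditions. Delete the ketosynthase that tracks the compound, then check by LC-MS for loss and for recovery on complementation. Set your plant numbers from a pilot with that verified mutant.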